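A bacteriologist whose mutant no longer stains for a surface protein would reasonably suppose that export had failed. However, one substituted amino acid can erase staining while the protein arrives and does its job, probably because a changed fold tucks the recognition sites away. More generally, a change in a specimen can remove the signal and leave the target.

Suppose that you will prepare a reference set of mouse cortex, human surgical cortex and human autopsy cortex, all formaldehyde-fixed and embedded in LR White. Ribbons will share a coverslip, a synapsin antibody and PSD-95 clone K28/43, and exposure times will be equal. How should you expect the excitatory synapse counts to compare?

These specimens share a probe but differ in history, and uniform staining cannot restore a site that is already unavailable in one of them. The autopsy tissue is the counterpart of the mutant, although postmortem masking remains a guess. Its count could falsely suggest that most synapses have gone.

With K28/43, expect good mouse and surgical labeling and almost no specific autopsy signal. A bacteriologist can add a tag to find the hidden protein. In donated tissue you need another antibody, so rescreen whenever tissue history or processing changes.

1. Try sibling clone K28/77, then K28/74 or K28/37. Each labels all three tissues.
2. Titrate on serial 70 nm sections from several study donors.
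3. Check that puncta span two sections, adjoin synapsin and avoid nuclei.
4. Use one clone throughout, and repeat any low count with a second before interpreting it.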